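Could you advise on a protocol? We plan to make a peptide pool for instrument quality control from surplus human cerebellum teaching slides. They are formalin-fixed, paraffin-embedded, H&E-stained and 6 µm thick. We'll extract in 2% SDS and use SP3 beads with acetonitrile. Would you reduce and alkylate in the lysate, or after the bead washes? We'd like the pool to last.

What catches my attention is that something added for an earlier purpose will still be there when your chemistry begins. Additives don't stop acting when their job is done, and they can depress a later reaction. Vaccine testers meet this with the preservative thimerosal, which follows the sample onto an antibody assay plate and weakens the signal, possibly by damaging the assay's proteins.

Your additive is the stain, and your first option would leave you a much smaller pool. Reducing and alkylating directly in H&E lysate can sacrifice as much as four fifths of the peptide. Eosin is the likely culprit, though the mechanism is unproven, and you can't count on washes after alkylation to undo the harm.

Go with your second option, which yields about as much as unstained tissue. Leave DTT and iodoacetamide out of the extraction buffer. Add beads at ten times the protein mass, then 2.5 volumes of acetonitrile. After two 70% ethanol washes and one acetonitrile wash, resuspend in 50 mM ammonium bicarbonate. Now give 10 mM DTT for 45 minutes at 50 °C, cool, and give 20 mM iodoacetamide for 45 minutes in darkness before adding trypsin.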